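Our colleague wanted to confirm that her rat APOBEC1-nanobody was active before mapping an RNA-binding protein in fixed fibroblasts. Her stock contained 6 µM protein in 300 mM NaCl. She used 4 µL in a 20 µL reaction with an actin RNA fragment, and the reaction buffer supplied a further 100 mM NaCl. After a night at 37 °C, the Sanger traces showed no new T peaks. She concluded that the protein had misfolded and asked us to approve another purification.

The purification should wait, because this reaction could not distinguish folded protein from misfolded protein. Her stock contributed 300 × 4/20 = 60 mM NaCl, bringing the total to 160 mM. Purified fusion can fall below Sanger detection at only 75 mM. Even leaving the salt out of her buffer would put her at three times the recommended level.

She should concentrate the protein to 18 µM and use 2 µL in 30 µL. That gives 1.2 µM enzyme and 20 mM NaCl, provided nothing else adds salt. The reaction also needs 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and 0.1 µM RNA. She should keep it at 37 °C for 16 hours, since 25 °C also suppresses editing. Minor peaks with T/(C+T) near 25% would count as a pass.

Not every group sees the same sensitivity, so she should include 50, 75 and 150 mM tubes and a no-enzyme control. For the fibroblasts, ice-cold saline will hold the enzyme off during binding and washing, and two cold low-salt rinses followed by warming will release it.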